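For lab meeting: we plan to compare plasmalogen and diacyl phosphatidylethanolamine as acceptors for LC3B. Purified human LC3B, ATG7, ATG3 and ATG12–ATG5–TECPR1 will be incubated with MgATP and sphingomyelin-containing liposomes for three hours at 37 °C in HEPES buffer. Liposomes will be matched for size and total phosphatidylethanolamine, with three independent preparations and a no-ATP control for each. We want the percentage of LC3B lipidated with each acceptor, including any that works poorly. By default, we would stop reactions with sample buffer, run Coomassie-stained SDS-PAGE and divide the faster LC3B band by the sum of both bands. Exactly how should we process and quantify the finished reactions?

My readout is Coomassie-stained protein running ahead of unmodified LC3B, so I need to know whether everything at that position carries lipid.

The plasmalogen vinyl ether is acid-labile, but the reaction is in HEPES and acidic staining comes after separation, so cleavage then cannot move a band. Both conjugates contain the same protein and should stain similarly. Matched liposomes and independent preparations cover size, acceptor amount and batch variation.

A contaminating protease could give a faster fragment, but that should also appear without ATP. ATP-dependent species are harder. ATG7 first adenylates LC3B, and I recall that adenylated ATG8 proteins can run faster, close to the lipidated form, although I am unsure of the separation on our gels. The adenylate has no thioester for reducing sample buffer to break, and it vanishes in the no-ATP control just as the real product does. It might also accumulate over three hours when the acceptor is poor. I could then assign appreciable lipidation to a lipid that barely works, which is exactly the case I need to measure. The two-band denominator also omits any LC3B left attached to the enzymes.

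I therefore want a separation that depends on the lipid anchor. I would stop each reaction with EDTA on ice, save an input aliquot, and float the liposomes through a density gradient in high salt at neutral pH. Soluble adenylate should stay below while the conjugate rises. I would run input and floated fractions alongside an LC3B dilution series, then divide floated fast-band LC3B by the total LC3B added, correcting for volumes and for liposome recovery measured with a trace fluorescent lipid. I would also take a complete ATP-containing reaction with liposomes lacking PE and phosphatidylserine through the same procedure to set the carryover background.

The overlap rests on my recollection, but it could inflate a weak acceptor enough to change the comparison, so I would report the flotation-based percentage, with values at background given as below detection.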